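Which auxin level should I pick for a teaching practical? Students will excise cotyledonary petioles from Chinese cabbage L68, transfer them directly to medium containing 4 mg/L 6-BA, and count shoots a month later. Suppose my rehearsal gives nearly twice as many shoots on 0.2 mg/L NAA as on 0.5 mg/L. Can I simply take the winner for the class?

Yes, you can. Such a comparison misleads when you carry its winner into Agrobacterium transformation. After inoculation, L68 does better on 0.5 mg/L NAA, and with GV3101 and no selection, germinating the donors on 50 µM tenoxicam also recovers some lost shoots. Your students' explants go directly onto shoot medium without meeting bacteria, so your rehearsal matches the real job. Under those conditions, 0.5 mg/L nearly halves the shoots, just as you suppose. Germinate the seed normally and make the class plates with 0.2 mg/L NAA.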